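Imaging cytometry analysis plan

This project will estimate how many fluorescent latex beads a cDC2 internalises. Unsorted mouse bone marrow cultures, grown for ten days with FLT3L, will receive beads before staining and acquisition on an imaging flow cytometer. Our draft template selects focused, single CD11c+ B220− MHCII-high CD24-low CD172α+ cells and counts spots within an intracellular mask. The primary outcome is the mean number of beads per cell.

The template needs an additional identity gate before any spots are counted. Imaging establishes that a bead is inside a cell, but around half of the selected cells may be DC-lineage precursors. These are much more phagocytic than cDC2s and poor at priming T cells, so a pooled mean could largely describe them. Their high MHCII lets them pass the draft gate.

We will include CD115, CX3CR1 and CD83 in the panel, chilling samples after bead exposure to preserve CD115. Fluorescence-minus-one samples will define positivity. The primary outcome will be calculated only for CD115− CX3CR1− cells, with CD83− immature and CD83+ mature cDC2s listed separately. CD115+ CX3CR1+ precursors will receive their own bead counts. Each subset will have a 4°C binding control, and its frequency will be recorded per culture because proportions may differ between laboratories.

Low counts in the double-negative cells are expected and will not trigger exclusion. Any files acquired without the two discriminating markers will be labelled "cDC2-gated cells" and omitted from the cDC2 estimate.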